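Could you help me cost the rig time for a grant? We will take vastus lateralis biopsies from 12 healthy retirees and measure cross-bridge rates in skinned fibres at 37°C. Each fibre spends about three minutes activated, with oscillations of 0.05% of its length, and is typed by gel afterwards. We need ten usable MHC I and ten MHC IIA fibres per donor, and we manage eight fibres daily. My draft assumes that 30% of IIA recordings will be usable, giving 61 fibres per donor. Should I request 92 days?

Your fibres barely change length, which makes that 30% yield far too pessimistic. The reputed heat fragility of fast fibres appears to depend on attachment and imposed movement. With suitable preparation, expect to exclude about 5% of either type.

Write these precautions into the grant together. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions. Use solutions containing 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Activate maximally once at 15°C, relax, reset sarcomere length to 2.65 µm, and warm in relaxing solution. Reject fibres that lose over 10% of their tension or fit poorly.

Slow fibres, at roughly 35% of those picked, now determine your budget. Allowing a cautious 12% exclusion, you need 10/(0.88 × 0.35), or 33 fibres per donor. That makes 396 fibres, so request about 50 days, plus time for preparation breakages.

These expectations rest on one laboratory's experience, so check type shares and losses in your first donor. If exclusions clearly exceed 12%, inspect fixation and handling before considering cooling.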